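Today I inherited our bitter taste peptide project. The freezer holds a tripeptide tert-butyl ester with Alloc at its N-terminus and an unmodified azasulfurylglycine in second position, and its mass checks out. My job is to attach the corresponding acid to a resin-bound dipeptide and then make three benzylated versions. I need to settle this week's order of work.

First I will protect the sulfonyl-bound hydrazide nitrogen, using Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4 equivalents) in aqueous dioxane. Left bare during activation, it can cause most chains to gain only the fragment's first residue. Then I can cleave the ester with TFA, couple with DIC/HOBt, cap, strip Fmoc with piperidine and benzylate, with Alloc guarding the N-terminus throughout. Precedent is confined to one peptide family, and a Kaiser test cannot distinguish the two products, so I will confirm by LC-MS that all three residues arrived.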